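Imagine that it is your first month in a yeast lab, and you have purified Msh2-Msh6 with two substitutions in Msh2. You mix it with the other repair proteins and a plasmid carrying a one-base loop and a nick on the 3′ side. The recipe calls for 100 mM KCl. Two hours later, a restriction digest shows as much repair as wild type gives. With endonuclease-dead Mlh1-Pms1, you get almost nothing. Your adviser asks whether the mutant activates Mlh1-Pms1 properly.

Most of you want to say yes. But all you know is that it does enough in that buffer. A mutant can look perfect at 100 millimolar KCl and be severely impaired in activation at 140, where wild type carries on happily. Perhaps low salt props up a weak interaction, although nobody should treat that as settled. And your dead enzyme? It tells you which nuclease did the work. It cannot tell you whether the buffer made the job easy.

So here is what you do. Begin with bookkeeping. For each stage, take every addition's volume times its salt concentration, add them up, and divide by the volume in the tube. Protein stocks can bring in tens of millimolar, so count them and balance your tubes.

Keep Exo1 low, around 0.2 nanomolar for 5 nanomolar DNA, or it can chew the long way around the circle. Tune it until leaving out Mlh1-Pms1 nearly eliminates repair. Give the DNA, Msh2-Msh6, Mlh1-Pms1, PCNA and RFC ten minutes at thirty degrees with ATP, four to five millimolar magnesium and half a millimolar manganese. Then add the rest.

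Now comes the part that matters most. Put mutant next to wild type at 100 and again at 140. If wild type suffers, come down until it recovers. Then look at nicking itself at exactly those concentrations. Leave out Exo1, RPA and polymerase, incubate for thirty minutes, run a denaturing gel, and probe the nicked strand.

Do everything at least three times. Subtract background from both signals and divide mutant by wild type. Does that fraction shrink as salt rises? Then you have a salt-sensitive defect. If two assays ever disagree, check whether swapping their salt concentrations swaps their answers.

Don't memorize 140 as a magic number, because the evidence is slim. And if your mutant passes everything, you still owe your adviser a test in yeast.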